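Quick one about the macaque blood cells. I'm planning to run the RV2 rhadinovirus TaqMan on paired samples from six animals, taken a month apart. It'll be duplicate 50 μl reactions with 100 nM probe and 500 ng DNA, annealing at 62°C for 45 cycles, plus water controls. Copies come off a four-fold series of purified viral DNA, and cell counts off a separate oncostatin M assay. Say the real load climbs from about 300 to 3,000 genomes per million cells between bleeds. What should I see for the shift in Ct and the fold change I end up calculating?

TaqMan signal crosses threshold once enough product has accumulated, and product roughly doubles each cycle, so ten times more template comes up about 3.3 cycles sooner. At roughly 6–6.5 pg per diploid cell, your 500 ng represents about 80,000 cells. That puts around 24 viral genomes in each well at the first bleed and 240 at the second.

Is 24 enough to quantify? Random sampling at that level gives about 20% variation per well, or 14% for the mean of duplicates, and an empty well is vanishingly unlikely. That scatter amounts to a few tenths of a cycle, which is small beside the change you're after.

So expect the viral Ct to fall by about 3.3 cycles, or 3.6 at 90% efficiency, roughly from the mid to the low 30s depending on your threshold. The oncostatin M Ct should barely move. After reading copies off the curve and normalising to cells, you should calculate about a tenfold rise, with most individual animals landing roughly between sevenfold and fourteenfold.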